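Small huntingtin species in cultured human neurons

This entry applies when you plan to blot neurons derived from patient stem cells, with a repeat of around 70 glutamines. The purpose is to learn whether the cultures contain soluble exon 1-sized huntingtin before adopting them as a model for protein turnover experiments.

Rejecting the cultures after one blank 1C2 blot could mistake failed detection for absence. In truncated 140Q knock-in mouse brain, 1C2 misses a fragment that mEM48 detects. That advantage may not carry over to human cells or shorter repeats, and findings are mixed between labs, so begin with this controlled run.

1. Sonicate the cells in RIPA buffer and keep the whole lysate, so that any aggregates remain.
2. Load duplicate sets of patient, unaffected and diluted 70Q exon 1 control lysates on a 4-12% Tris-glycine gel. The matched control is needed because both repeat length and gel type affect migration.
3. Blot onto nitrocellulose, since PVDF risks losing the fragment. Include the stacking region, where aggregates lodge.
4. Probe one set with mEM48, starting at 1:50, as the first choice. Probe the other with 1C2 to learn whether the mouse pattern holds here.
5. Require a band level with the exon 1 control and absent from unaffected cells, to exclude background.

Adopt the cultures for fragment work once a band passes both tests.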